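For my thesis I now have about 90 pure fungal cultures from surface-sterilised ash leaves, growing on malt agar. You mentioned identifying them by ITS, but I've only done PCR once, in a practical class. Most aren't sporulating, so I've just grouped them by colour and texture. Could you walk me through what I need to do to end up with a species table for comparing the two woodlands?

You'll extract DNA, amplify ITS, send it for Sanger sequencing and count the resulting taxa by woodland. I'd sequence all 90, because similar colonies often hide different species. If money is tight, do two or three per appearance group from each woodland. Keep backup slopes, record each isolate's tree, and practise on eight first.

Scrape a few square millimetres of young mycelium, avoiding agar, grind it and extract with a plant DNA kit. Heating in Chelex is cheaper, but less reliable for dark cultures. For each 25 µl PCR, use 12.5 µl of 2x master mix, 1 µl each of 10 µM ITS1F and ITS4 primers, 1 µl DNA and 9.5 µl water. Include an extraction blank, a water control and a known fungal DNA. Run 95 °C for 3 minutes, then 35 cycles of 95 °C for 30 seconds, 55 °C for 30 seconds and 72 °C for a minute, ending with 7 minutes at 72 °C.

On a 1.5% agarose gel, expect one band, usually 550 to 750 bp. If there is none, first dilute the DNA tenfold, since pigments inhibit PCR. Send good products for cleanup and sequencing, ideally in both directions. Trim poor ends, assemble the reads and search UNITE and NCBI's ITS type material database.

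Group sequences by UNITE species hypothesis at one threshold, such as 1.5%. Use species names only for matches around 99% or better with no close rival. ITS often stops at genus or species complex in Cladosporium, Alternaria and Fusarium, and labels like Fusarium sp. 1 are fine for your comparison.

Finally, make a table of isolate counts with one row per tree, one column per taxon and a woodland label. In R's vegan package, compare richness by rarefaction and composition by PERMANOVA. Treat trees as your replicates, because isolates from the same tree aren't independent.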